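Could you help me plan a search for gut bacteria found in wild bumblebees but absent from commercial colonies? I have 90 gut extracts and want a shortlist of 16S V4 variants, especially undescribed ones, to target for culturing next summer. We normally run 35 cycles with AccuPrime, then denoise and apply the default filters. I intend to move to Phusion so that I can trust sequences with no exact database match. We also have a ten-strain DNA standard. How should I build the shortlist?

An unfamiliar sequence can come from a new organism, a miscopied base, or an unfinished strand completed on a relative's gene. Denoising removes most miscopied bases, but many of those hybrids, called chimeras, pass the filters. You could spend the summer trying to culture something that does not exist. Phusion's fidelity offers no assurance here, and it may make severalfold more chimeras. Evidence for enzyme rankings is limited, so check yours first.

Run the standard and several guts with both enzymes at 25, 30 and 35 cycles. Compute all two-parent hybrids of the standard's sequences. Mark reads that fit a hybrid at least three bases better than any true sequence, and express them as a percentage of all reads. See how many your filter catches, and measure base errors on the rest before and after denoising.

Adopt the enzyme with few chimeras, low denoised error and adequate yield, using as few cycles as possible. Then process all 90 extracts alike, and shortlist variants that recur only in wild bees. Inspect each for two more abundant parents, since chimeras can recur too.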